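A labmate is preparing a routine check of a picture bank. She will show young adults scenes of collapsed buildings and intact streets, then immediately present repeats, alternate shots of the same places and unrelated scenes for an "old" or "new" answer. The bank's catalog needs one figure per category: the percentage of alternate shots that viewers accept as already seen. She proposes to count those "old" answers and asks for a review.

Her plan is sound. Emotional scenes paired with lookalikes do call for care when the aim is to say which category is better discriminated. In young adults tested immediately with "old," "similar" and "new" available, neutral scenes lead on a score based on "new," and emotional scenes lead on a score based on "similar." A claim of better discrimination then needs both scores, plus an independent test if they conflict.

The catalog, however, asks only how often an alternate shot is accepted as old. She will count that event directly. Whether a viewer rejects a shot after noticing a change or after forgetting the original, it still goes unaccepted, so the figure means what the catalog says it means.

For each viewer and category, she should divide the number of alternate shots called "old" by the number presented, then multiply by 100. She can average across viewers and enter the result with its confidence interval as the acceptance rate in an old/new test. I recommend running the two-button task as proposed.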